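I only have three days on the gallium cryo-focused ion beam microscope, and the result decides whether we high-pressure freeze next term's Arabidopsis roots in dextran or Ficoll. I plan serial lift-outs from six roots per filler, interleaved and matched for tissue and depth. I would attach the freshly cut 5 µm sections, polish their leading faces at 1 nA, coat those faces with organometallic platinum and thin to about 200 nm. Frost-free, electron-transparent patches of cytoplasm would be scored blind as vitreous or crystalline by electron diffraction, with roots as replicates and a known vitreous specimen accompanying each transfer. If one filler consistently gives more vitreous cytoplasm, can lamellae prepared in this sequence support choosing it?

Electron diffraction registers the order of the water throughout the lamella at the time of imaging. Vitreous ice gives broad halos, while crystalline ice gives spots or sharp rings. The comparison holds provided that preparation neither creates crystals nor erases those formed during freezing.

Heating could create crystals, particularly during the 1 nA polish. Assuming 30 kV, the beam delivers 30 µW. With a thermal conductivity of roughly 0.5 to 1 W per metre per kelvin and conduction dimensions near 5 µm, an attached section should warm by around 10 K. Even several times that rise would leave a specimen near liquid nitrogen temperature below the roughly 135 K at which devitrification becomes a concern. Warming during transfer would show in the known vitreous specimen, and scoring frost-free patches excludes reflections from surface ice.

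The opposite error is possible because gallium ions can amorphise crystalline ice, making a badly frozen root appear vitreous. However, that damage extends only tens of nanometres. Polishing the uncoated face therefore alters a narrow strip at the leading edge of a lamella that extends for micrometres behind it. Final thinning affects both broad surfaces, but even 50 nm of damage on each leaves a 100 nm core in which crystals would still diffract. The organometallic platinum could add a diffuse halo, but it remains at the leading edge, outside the beam path through exposed cytoplasm.

Finally, freezing quality varies with tissue, depth and individual root. Matching and root-level replication address those differences, while interleaving spreads instrument drift across both fillers. Six roots each may miss a subtle advantage, but can reveal a large, consistent one.

Lamellae prepared in this sequence can therefore support choosing the filler that consistently gives more vitreous cytoplasm, and the work should proceed as planned.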